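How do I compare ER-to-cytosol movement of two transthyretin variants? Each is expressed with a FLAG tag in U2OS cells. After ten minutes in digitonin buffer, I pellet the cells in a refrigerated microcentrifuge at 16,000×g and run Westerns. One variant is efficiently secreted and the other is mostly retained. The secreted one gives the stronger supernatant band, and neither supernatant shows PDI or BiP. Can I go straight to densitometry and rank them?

The standard practice is to treat a supernatant lacking PDI and BiP as pure cytosol, but it can still hold transport vesicles that carry little of either marker. Your secreted variant may simply have more molecules in transit. Each band sets only an upper limit on free protein extracted, so the ranking could reverse.

1. Keep the first pellet and some supernatant. Ultracentrifuge the remainder at 100,000×g for 30 minutes at 4°C.
2. Probe all fractions. The cleared liquid should retain Hsp90 and lack ERGIC-53, PDI and BiP.
3. Incubate both supernatants with trypsin, starting at 0.3 mg/ml for one hour at 4°C. Free protein should vanish, while vesicle cargo survives. Include a Triton X-100 control, because folded transthyretin may resist digestion. If it does, use detergent-free FLAG immunodepletion alongside an irrelevant antibody.
4. Adjust for cell equivalents and rank the variants by cleared supernatant / (cleared supernatant + both pellets).

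Do this for each variant. The enclosed share can range from minor to total, and there is too little evidence to predict it.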